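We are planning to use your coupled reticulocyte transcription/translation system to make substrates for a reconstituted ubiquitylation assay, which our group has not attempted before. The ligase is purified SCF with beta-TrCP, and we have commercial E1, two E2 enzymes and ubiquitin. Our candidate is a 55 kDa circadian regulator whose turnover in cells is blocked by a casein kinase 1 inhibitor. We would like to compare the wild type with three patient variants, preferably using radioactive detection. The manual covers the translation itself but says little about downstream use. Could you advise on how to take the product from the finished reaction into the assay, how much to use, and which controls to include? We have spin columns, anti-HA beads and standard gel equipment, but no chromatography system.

We suggest capturing the substrate on anti-HA beads, phosphorylating it with CK1, and ubiquitylating it on the beads. This requires an HA tag, but removes lysate ligases, deubiquitinases and proteasomes, which spin desalting leaves behind. You will need purified CK1 delta or epsilon, because beta-TrCP generally recognizes a phosphorylated degron.

Translate each construct in 50 µL with 35S-methionine for 60 to 90 minutes at 30 °C. Dilute tenfold in Tris-buffered saline with 0.1% NP-40, bind to 15 µL of beads for an hour at 4 °C, and wash three times. Exchange into 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2, 2 mM ATP and 0.5 mM DTT, then treat with roughly 100 to 200 nM CK1 for 30 minutes at 30 °C, reserving some beads without kinase.

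For each 20 µL reaction in that buffer, use material from about 5 µL of translation. Start with 100 nM E1, 0.5 to 1 µM of each E2, 50 to 100 nM SCF and 50 µM ubiquitin. UbcH5 with Cdc34 is a good pairing, and neddylated SCF is considerably more active. Shake at 30 °C, stop reactions in SDS sample buffer at 0, 10, 30 and 60 minutes, and phosphorimage the whole gel, including the wells.

Establish the wild type first, omitting SCF, CK1, E1 and ubiquitin individually. Lysate kinases can phosphorylate the substrate during translation, so you may see some activity without CK1. Do not routinely dephosphorylate it, as your purified system may be unable to restore phosphates needed for recognition. Include a degron serine mutant if the site is known, and a positive control such as phosphorylated beta-catenin. Then compare variants from one lysate lot at equal radioactive input over three experiments, measuring the fraction converted before the reaction plateaus. Compare their CK1 shifts too, as a variant may affect phosphorylation itself.

If your constructs are untagged, use 2 µL of desalted translation directly, expecting more background without SCF. If only the positive control works, try HA peptide elution in case the beads hinder access, then unpurified translation, which may supply a priming kinase.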